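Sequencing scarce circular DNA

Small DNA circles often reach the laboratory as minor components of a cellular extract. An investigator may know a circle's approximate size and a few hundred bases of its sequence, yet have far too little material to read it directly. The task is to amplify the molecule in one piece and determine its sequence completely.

Every PCR product ends in primer sequence, so adjacent outward-facing primers erase about 50 bases of evidence. Overlapping full-circle PCR avoids this loss by using inward-facing primers at separate, unique sites spanning about 130 bp. With PrimeSTAR GXL, the expected short fragment is accompanied by a product one full circle longer, at a yield slightly below that of outward primers. Each binding site occurs both terminally and internally.

The reaction contains, per 10 µL, GXL buffer, 0.25 U polymerase, 200 µM dNTPs, 0.25 µM each primer and up to a few nanograms of DNA. Initial denaturation (98°C, 30 seconds) precedes 30 cycles of denaturation (98°C, 10 seconds), annealing (60°C, 15 seconds) and extension (68°C, 2 minutes).

The long band is purified, sequenced and assembled, with terminal primers removed and duplicated ends merged. Reads extending past a primer's 5′ end establish its site, although mixed calls there need independent confirmation.

Experience is limited to circles of about 8-11 kb. Other sizes, spacings or enzymes should be checked against an outward-facing control.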